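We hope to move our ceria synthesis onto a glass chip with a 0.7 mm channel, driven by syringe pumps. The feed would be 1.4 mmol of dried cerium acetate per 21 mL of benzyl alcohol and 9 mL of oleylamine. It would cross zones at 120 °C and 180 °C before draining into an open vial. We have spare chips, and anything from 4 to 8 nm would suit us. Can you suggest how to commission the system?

Find out first whether the channel stays open. In 1 mm fluoropolymer tubing with a peristaltic pump, this feed clogs when run alone, and a parallel feed of water prevents the blockage despite boiling. If your chip behaves similarly, a single feed could ruin it. Neither that outcome nor the cure can be assumed for glass and syringe pumps, so compare both ways.

Set the pumps to stop below the chip's pressure rating, and work behind a shield in a hood with the outlet secured and vented. For one run, merge precursor and water at an unheated T, starting with the 4:3 flow ratio used in tubing. For the other, feed precursor only. Give each a fresh chip, the same total flow rate and the same volume of precursor.

Watch for wall deposits and faltering outflow, then measure yield, crystal structure and size. If the precursor alone passes freely and meets your specification, omit the water. If both runs block, try greater dilution or a wider channel. If only the water run delivers suitable particles, adopt it and allow the boiling.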